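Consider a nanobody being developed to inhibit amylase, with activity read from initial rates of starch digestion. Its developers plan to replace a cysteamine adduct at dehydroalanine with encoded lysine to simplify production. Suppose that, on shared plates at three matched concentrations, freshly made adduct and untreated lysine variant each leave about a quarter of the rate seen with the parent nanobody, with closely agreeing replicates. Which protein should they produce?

The choice follows from what each well measures.

1. With enzyme and starch held constant, the rate v depends on which inhibitor is present and on its concentration, c.

2. Comparing wells at equal c removes dose as an explanation. A variant's gain is therefore G(c) = v(parent, c) / v(variant, c).

3. A replacement preserves the improvement if its G equals the adduct's across the concentrations tested. The replacement must be untreated, since that is how it would be produced.

4. Resemblance between side chains cannot establish that equality. At position 138 of DesAb-Aβ(3–9), a cysteamine adduct boosts inhibition of Aβ42 aggregation in vitro, and lysine fails to copy the boost. Trouble arises when only the adduct's gain is measured and the mutant's is assumed.

5. Here both gains come from the same plates. The fresh adduct has G ≈ 1/0.25 = 4, and so does the untreated lysine variant, at all three concentrations.

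The condition for switching is met, whatever produces the improvement. The developers should drop the chemical steps and produce the encoded lysine nanobody.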